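Purifying something can shake off whatever holds it weakly. I met this while reading about influenza antibodies, whose binding sites are mapped by imaging purified complexes of antigen and antibody fragments. Fragments that prefer an older strain grip the vaccine antigen poorly and possibly drop off before imaging, so a site boosted by vaccination can look unused.

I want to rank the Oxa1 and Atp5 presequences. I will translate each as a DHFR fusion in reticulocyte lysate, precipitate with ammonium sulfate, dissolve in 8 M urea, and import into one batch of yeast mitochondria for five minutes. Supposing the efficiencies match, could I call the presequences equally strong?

My precursors also get cleaned up before the readout, which gives loose partners a chance to leave. In place of antibody fragments I have cytosolic targeting factors, which a strong presequence probably recruits and then loses. A tie could therefore conceal a real advantage.

So I couldn't. The treatment lowers Oxa1-DHFR import while raising that of Atp5-DHFR, enough to erase Oxa1's lead. I will rank them straight from undiluted lysate, added last at 1% by volume to mitochondria prewarmed to 30°C. I will divide protease-protected mature signal by input, correcting for methionines lost with the presequence, and include controls without membrane potential.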